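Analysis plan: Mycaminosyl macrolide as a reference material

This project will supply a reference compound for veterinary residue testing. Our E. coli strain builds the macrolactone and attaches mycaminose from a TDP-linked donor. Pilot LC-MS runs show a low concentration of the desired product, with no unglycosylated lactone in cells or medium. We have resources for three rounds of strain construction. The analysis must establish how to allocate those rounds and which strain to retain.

The customary analysis would report percentage glycosylation, find it complete, and assign all three rounds to the synthase. That assumes the cells make equal amounts of lactone with and without the sugar pathway. In fact, adding the pathway can remove most of the output with no build-up of aglycone, so a large gain from sugar supply could be missed.

**Quantification.** We will prepare a calibration curve and determine extraction recovery for each analyte, because the amino sugar affects ionization and partitioning. Extracts will be injected at the standard dilution and diluted a further 10 and 100 times. The working range will span 0.5 to 30 times the parental titre, extending to 100 times for combined modifications.

**Primary decision.** Before engineering, we will grow the producer with an otherwise identical strain lacking sugar genes and compute the molar ratio R = (glycoside + residual aglycone) / reference aglycone. A ratio well below one will trigger the rounds below, regardless of conversion. A ratio close to one will direct effort to the synthase. We will report 1/R only as indicative headroom.

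**Round one.** We will inactivate those of rmlC, wecDE and vioAB found in our host, sparing rmlA and rmlB. This reserves TDP-4-keto-6-deoxy-D-glucose for mycaminose. It has first claim on resources because the gain could be tenfold or more.

**Round two.** We will test additional sugar gene copies in that background. We will not rely on lowering expression burden, which can cost product while the drains remain.

**Round three.** We will adjust the editing thioesterase and reinstate any replaced native docking domains, anticipating under twofold from each.

**Selection and limits.** Each construct and its parent will be grown in biological triplicate. Absolute glycoside titre will decide retention, with R updated each round. Support comes chiefly from desosamine production in flasks and the mechanism is unsettled, so round one also tests whether the benefit extends to mycaminose.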